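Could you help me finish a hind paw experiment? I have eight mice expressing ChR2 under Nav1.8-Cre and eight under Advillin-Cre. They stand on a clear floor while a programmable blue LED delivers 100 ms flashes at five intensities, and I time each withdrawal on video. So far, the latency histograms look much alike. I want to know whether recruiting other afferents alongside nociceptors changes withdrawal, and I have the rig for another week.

Every stimulus you use switches on abruptly. That synchronizes afferents at any intensity, so lines that look alike here may separate sharply under gradual light. Spend the week testing both waveforms.

Mount the LED, fix the spot size, and program I(t) = Imax × t/T, with T = 15 s. Pilot Imax so that the faster line withdraws after roughly 1–2 s, then use it for both lines. Give each mouse at least seven ramps, counterbalanced with pulses and at least two minutes apart, stopping the light at withdrawal. The pilot target and spacing are only starting points.

Plot cumulative latencies for each waveform. Calculate each mouse's median ramp latency and coefficient of variation (SD/mean), and compare both with the mouse as the unit. A median alone hides an animal that alternates between prompt and late responses. Report nonresponses and censor them at 15 s.

Check for drift, confirm illumination during late responses, and give opsin-negative mice full ramps to exclude heating. The evidence is limited, so your lines may not separate.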